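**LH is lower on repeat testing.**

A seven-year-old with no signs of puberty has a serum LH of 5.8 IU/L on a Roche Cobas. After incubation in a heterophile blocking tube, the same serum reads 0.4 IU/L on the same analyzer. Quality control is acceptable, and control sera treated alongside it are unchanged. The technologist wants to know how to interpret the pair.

Blocking tubes can produce sporadic, sometimes enormous false increases in Beckman Access/DxI LH, possibly through that assay's goat anti-mouse particles. These measurements were made on Roche, where treatment ordinarily leaves LH stable, so the usual interpretation applies.

Confirm that the change exceeds 2.8 times the assay's coefficient of variation, as this drop of over 90% easily will. Read it as evidence of heterophile interference. Withhold the original value, tell the clinician, and note the interference in the patient's record. Obtain a reportable LH through your normal confirmation procedure.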